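**Handout: conclusions that depend on a setting**

Partly block the receptors on a fly larva's muscle, and its nerve compensates by releasing more transmitter. Certain mutants cannot do this in customary low-calcium saline but, for unknown reasons, can at physiological calcium. The standard assay makes their genes look indispensable.

In molecular simulations, applying one charge-scaling factor to both magnesium and calcium can make a binding site seem to prefer magnesium. The factor probably strips too much charge from calcium, so longer computing won't help. Both errors arise because the things compared respond differently to something held fixed.

**Exercise**

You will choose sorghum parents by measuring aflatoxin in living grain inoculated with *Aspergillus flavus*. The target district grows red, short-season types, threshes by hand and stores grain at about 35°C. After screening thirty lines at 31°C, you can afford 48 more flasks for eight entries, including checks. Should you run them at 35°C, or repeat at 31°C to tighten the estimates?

**Solution**

Temperature is fixed here, as the saline and scaling factor were, and the lines may respond to it as unequally as the flies or ions. Repetition could simply confirm a parent that fails in the granary. But whereas a modeller can tune a factor for each ion, every line must endure the same climate.

In maize, resistance at 31°C can disappear at 35°C while the fungus goes on making abundant toxin. That evidence is narrow, and sorghum may differ, so spend the flasks finding out at 35°C. Run three replicates twice, keeping isolate, moisture and duration unchanged. Keep the results even if the checks converge, and prefer lines that stay low in both screens.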